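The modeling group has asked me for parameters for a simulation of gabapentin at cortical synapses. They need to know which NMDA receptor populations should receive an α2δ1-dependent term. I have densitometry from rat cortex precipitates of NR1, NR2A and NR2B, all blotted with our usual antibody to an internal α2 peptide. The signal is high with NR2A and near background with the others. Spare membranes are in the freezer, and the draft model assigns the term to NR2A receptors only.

A zero for NR2B would build subtype selectivity into every prediction, so I need to be able to defend it. At present I cannot. My numbers reflect both how much α2δ1 came down and how well one antibody recognizes it, and that antibody could be blind to the pool accompanying NR2B. NR1 is part of every assembled receptor, so its low value is another warning.

The essential job is to repeat the precipitations and read them at two other epitopes. An α2 N-terminal antibody will lead, a δ1 antibody will confirm, and our usual one will be there for comparison.

I will distribute each reduced eluate over three matching blots, all carrying input and control IgG precipitate. To catch α2 at 140–150 kDa together with δ1, whose bare chain is around 17 kDa, I need gradient gels and 0.2 µm PVDF. My secondaries must avoid IgG chains at those positions. I will image full lanes and log anything around 75 kDa separately as possible breakdown.

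Some washed beads from each bait will get 10 minutes at 100°C in phosphate buffer, pH 7.7, with 0.5% SDS and 1% β-mercaptoethanol. Once they cool, I will add octylthioglucoside to 0.65% to counter the SDS, then run PNGase F and mock digests for 18 hours at 37°C. Both α2 antibodies go on these, and real α2 should drop to around 100 kDa. Evidence for missed pools is sparse, and I will suspect sugars only if the absent internal signal returns.

Next I will take internal over N-terminal intensity for each bait from unsaturated exposures. If that ratio varies, reloading to equal N-terminal intensity will show whether sensitivity alone explains it.

Any subtype with N-terminal and δ1 signals reproducibly above IgG stays eligible for the term, however blank our usual blot is. I will support omitting it only if all three probes are negative with good bait recovery. Meanwhile, I will tell the modelers that NR2B is unresolved.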